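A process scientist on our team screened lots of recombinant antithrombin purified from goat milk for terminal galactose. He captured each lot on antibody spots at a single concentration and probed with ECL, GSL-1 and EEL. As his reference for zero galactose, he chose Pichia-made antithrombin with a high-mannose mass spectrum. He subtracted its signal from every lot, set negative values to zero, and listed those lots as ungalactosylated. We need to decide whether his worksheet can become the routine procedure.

It should not be adopted yet. These nominally galactose-specific lectins can bind yeast protein showing only high-mannose glycans. With ECL and GSL-1, it can even outshine a galactosylated form, so subtracting it can erase true positives. Mannose cross-reactivity is a plausible but unproven cause. The evidence is narrow and other labs' results are mixed, so he should first compare his reference with buffer-only spots for each lectin.

He should then repeat the screen with these standard precautions.

1. Print an antibody against an unmodified peptide epitope, then oxidize and block its glycans. If the epitope tolerates it, boil samples in 0.5% SDS for ten minutes to release associated glycoproteins, then dilute into nonionic detergent.

2. Confirm equal capture with an antibody probe. Run a dilution series and compare lots where signal rises with input, because rankings can shift with concentration and saturation can lower signal.

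3. Most importantly, make the negative control from the goat-derived antithrombin itself. Use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative for N-linked ligands, including those of EEL. Include a mock digest, verify removal independently, and recheck capture.

4. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells. Investigate any control well above buffer-only spots before using it. A positive lot must exceed the cutoff and lose signal on digestion.

5. Probe every lot for high-mannose glycans with microvirin, which is selective, or the broader ConA or GNL. Where these bind, treat all three galactose lectin signals as ambiguous.

6. Assign galactose only with support from galactosidase sensitivity or mass spectrometry. Signal loss after Endo H implicates high-mannose or hybrid glycans. Sugar competition shows that the lectin's binding site is involved, but does not identify the glycan.

The Pichia material can still serve as a control for any lectin with which it measures negative.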